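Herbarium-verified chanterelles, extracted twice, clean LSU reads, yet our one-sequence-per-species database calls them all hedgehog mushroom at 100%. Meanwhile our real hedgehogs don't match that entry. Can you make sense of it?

Your hedgehog entry is almost certainly a chanterelle sequence carrying the wrong name. That explains both why chanterelles match it perfectly and why real hedgehogs don't. Cantharellus and Hydnum are related, but their LSU sequences are far too different for a true full-length identical match.

Either the original record was mislabelled, or names and sequences became mismatched when your database was assembled. To tell which, BLAST the entry itself against GenBank and look up its accession. Expect a list of Cantharellus hits. If the source record says Hydnum, you inherited the error. If it says Cantharellus, the mistake is local, and you should check neighbouring entries for a shifted row. Confirm too that the 100% covers most of your read, since a short conserved fragment can mislead.

Look at the chanterelle entry as well. If your hedgehogs match that, the two labels have simply been swapped. Otherwise it may be missing, cover another part of LSU, or just be a slightly poorer match.

Replace the faulty entry with a sequence from a type or well-documented voucher, rerun both sets of specimens, and review any earlier hedgehog identifications. Where you can, keep three to five references per species, including your own verified material, so that one bad record stands out.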